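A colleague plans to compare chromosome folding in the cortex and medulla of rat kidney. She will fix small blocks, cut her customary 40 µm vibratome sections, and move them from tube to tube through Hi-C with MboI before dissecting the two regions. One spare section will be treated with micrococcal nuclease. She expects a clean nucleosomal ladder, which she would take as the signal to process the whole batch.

The weak point is letting that ladder approve 40 µm sections. In fixed mouse liver, micrococcal nuclease works well on floating sections as thick as 50 µm, whereas MboI performs badly beyond about 10 µm, for reasons still unsettled. Her check could therefore pass while the digestion she needs fails. Rat kidney might have a different cutoff, so she should measure it.

I would begin with the liver fixation, 1% paraformaldehyde for 4 h at 17°C followed by glycine. From a single block, she should take matched amounts of tissue as 10, 20 and 50 µm sections. After lysis, all should receive 1.2% SDS for a full hour at 65°C, 1% Triton X-100 for 15 min at 37°C, and MboI overnight at 37°C. She can then reverse the crosslinks and run the DNA next to undigested controls.

A thicker section is acceptable only if it digests as well as the 10 µm sample and also ligates. My recommendation is to plan the batch at 8–10 µm until she has that evidence.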